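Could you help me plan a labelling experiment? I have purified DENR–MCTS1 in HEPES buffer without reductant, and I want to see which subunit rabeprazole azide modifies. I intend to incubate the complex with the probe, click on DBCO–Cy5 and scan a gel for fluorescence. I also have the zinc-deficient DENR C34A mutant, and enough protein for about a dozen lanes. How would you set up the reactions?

Put N-ethylmaleimide (NEM) in with the probe. You would expect a thiol blocker to compete, but DENR's zinc-bound cysteines largely resist it and still capture rabeprazole azide. Without NEM, you get a weak, diffuse DENR band and label on MCTS1, which would confuse your assignment. With it, DENR is brighter and sharper and MCTS1 fades, although this has been judged only by eye. Free thiols probably strip or move the disulfide-linked label. They also react with DBCO–Cy5, and capping deals with either problem.

1. Add 2 µM probe and at least 1 mM NEM together at room temperature. Even 100 mM NEM does not block labelling.
2. Label for 10 minutes, which works, though it may not need to be so brief. Avoid leaving the protein waiting in NEM, which releases zinc over time. At 2.5–5 mM, it destroys some zinc sites within 15 minutes.
3. Prepare three more reactions, with NEM added 10 minutes before the probe, added straight after labelling, or omitted. Use the same concentration wherever it is present. Whether early addition beats a prompt quench is still an open question.
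4. Give all four conditions a control with dye but no probe, to reveal dye background. Also treat C34A as in steps 1 and 2.
5. Click with 1 µM DBCO–Cy5 for 2 hours.
6. Run everything on one non-reducing gel, since reductant would remove the label. Scan it, then stain for total protein.
7. Look for a sharp DENR band with little MCTS1 signal. It should be nearly absent with C34A.

If you move into live cells, label first and block afterwards with 100 mM NEM. For your purified complex, keep NEM early if that gives a stronger, cleaner DENR band than late addition. Otherwise, label and then quench immediately.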